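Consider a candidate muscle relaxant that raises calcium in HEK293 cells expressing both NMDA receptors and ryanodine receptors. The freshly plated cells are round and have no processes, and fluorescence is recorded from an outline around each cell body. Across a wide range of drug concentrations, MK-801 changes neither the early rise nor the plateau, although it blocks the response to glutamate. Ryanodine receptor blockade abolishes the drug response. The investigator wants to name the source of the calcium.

This pattern needs caution in neurons that have grown neurites, because NMDA receptor influx can occur outside the measured somata. Such cultures call for neurite imaging and a direct uptake assay. These cells, however, have no processes, so each outline contains the entire cell, and the glutamate control shows that receptor influx is visible within it.

The ordinary analysis therefore applies. Subtract background, calculate (F − F₀)/F₀ with F₀ as the baseline, and compare each treatment with its matched vehicle or blocker control. Report that the rise depends on ryanodine-sensitive stores, with no detectable NMDA receptor contribution.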